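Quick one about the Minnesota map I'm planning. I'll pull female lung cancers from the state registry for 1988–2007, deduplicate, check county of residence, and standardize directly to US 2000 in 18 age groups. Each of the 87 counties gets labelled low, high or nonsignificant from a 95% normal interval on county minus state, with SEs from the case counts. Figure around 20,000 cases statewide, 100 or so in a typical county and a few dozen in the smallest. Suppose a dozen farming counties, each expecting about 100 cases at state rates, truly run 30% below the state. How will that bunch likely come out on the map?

Suppose the finished map misrepresented these counties even though deduplication and residence checks were clean. Those checks cannot see whether the interval behaves well, so the first suspect is the normal approximation, which uses a smaller standard error whenever the count happens to be low.

A county expecting 100 cases but running 30% below the state will average 70, with a standard deviation of about 8.4. The state rate, resting on 20,000 cases, adds little uncertainty, and each county's overlap with it is only around half a percent. The deficit of 30 is therefore about 3.6 standard errors. The planned rule labels a county low at roughly 82 cases or fewer, which happens a little over 90% of the time. An interval designed for rate ratios would move that cutoff to about 80 or 81 and lower the chance by only a few percentage points. The choice could flip a borderline county, particularly among the smallest, but it would have to move the cutoff by about ten cases to lose half of this group.

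The other suspect is direct standardization, since a case in a sparsely populated age group can carry a large weight and widen the interval. Lung cancer is concentrated at older ages, however, which are well represented in farming counties over twenty years. The variance would need to roughly triple to bring detection near a coin toss, whereas inflation of roughly 10 to 20% is more plausible and leaves power around 85 to 90%.

Most of the dozen should therefore be labelled low, typically 10 or 11 and sometimes all 12. The remaining one or two will be nonsignificant through chance, and essentially none will be labelled high. If they adjoin one another, they will appear as a clear low patch, and the planned interval is adequate to show it.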